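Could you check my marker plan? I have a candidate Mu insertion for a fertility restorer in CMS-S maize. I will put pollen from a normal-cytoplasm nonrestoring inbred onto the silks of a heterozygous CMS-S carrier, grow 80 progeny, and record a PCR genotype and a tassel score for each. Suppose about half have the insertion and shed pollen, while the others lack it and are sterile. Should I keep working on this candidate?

Most people would first compare the counts with a 1:1 ratio, and that is right here. Missing insertions need special care when they occur in fertile relatives, because demanding the insertion in all of those can eliminate the true gene. Your noncarriers would be sterile, and your carrier is the seed parent. Eggs function with or without the restorer, so half the progeny should inherit neither the insertion nor fertility. Read this as ordinary segregation, keep the candidate, and go on to confirm the gene with independent alleles.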